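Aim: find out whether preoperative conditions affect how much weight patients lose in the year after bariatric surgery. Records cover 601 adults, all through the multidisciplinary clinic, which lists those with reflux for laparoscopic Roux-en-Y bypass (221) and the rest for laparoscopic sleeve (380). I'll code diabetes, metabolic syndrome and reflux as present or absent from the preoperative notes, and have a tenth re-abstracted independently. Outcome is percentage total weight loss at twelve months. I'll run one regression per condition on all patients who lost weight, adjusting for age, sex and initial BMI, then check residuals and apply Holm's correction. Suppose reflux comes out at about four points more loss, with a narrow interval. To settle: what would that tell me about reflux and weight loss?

Start with what separates your reflux patients from the others besides reflux. The clinic sends everyone with reflux to bypass and everyone else to sleeve, so your reflux variable is also the operation variable. You would be comparing 221 bypasses with 380 sleeves. Sharing a clinic and adjusting for age, sex and initial BMI won't cancel that difference, because it falls entirely on one side of the comparison.

Could the operation account for four points? Bypass generally produces more weight loss than sleeve at twelve months, by roughly three to six points of total weight, so it could comfortably account for all of it. Reflux might contribute a little in either direction, but the data would look the same. Adding procedure to the model won't help, since the two variables are collinear, and within either operation there is no reflux contrast to estimate. Any few discordant patients would be coding discrepancies or unusual clinical exceptions. Re-abstraction, clean residuals and Holm's correction leave all this untouched.

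Keeping only patients who lost weight also selects on the outcome. It would matter if an appreciable fraction were dropped, but almost everyone is below their starting weight a year after either operation, so the bias should be slight. I would simply include them all.

The result would therefore tell you essentially nothing about the effect of reflux itself. The likeliest reading is that bypass outperformed sleeve by about four points, with the narrow interval describing the precision of that combined contrast. Report it as bypass with reflux versus sleeve without reflux. You can still study diabetes and metabolic syndrome, adjusting for or stratifying by operation, provided they vary within each group. To study reflux, you need a cohort in which patients with and without it had the same operation.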